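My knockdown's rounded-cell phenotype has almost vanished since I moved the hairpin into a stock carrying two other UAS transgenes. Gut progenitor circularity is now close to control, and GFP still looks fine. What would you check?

My best bet is Gal4 dilution. Three UAS transgenes now share the same Gal4, so the hairpin may no longer be expressed strongly enough. GFP can still look fine because it is stable and bright, while a modest loss of knockdown can erase a phenotype.

I'd consider these causes, in this order:

- If Gal4 is limiting, drop any dispensable UAS transgene, add a second copy of the hairpin, or induce for longer at 29°C. UAS-Dicer-2 can help a long hairpin, but adds another UAS and does little for a short one.
- The hairpin may have been lost or be segregating, especially if you built the stock by recombination. PCR about ten single flies with construct-specific primers, since eye colour is unreliable with several marked insertions. Rebuild from a verified male if needed.
- One of the other transgenes may really suppress the rounding. That is plausible if it affects signalling, survival or the cytoskeleton, and you can test it by pairing each with the hairpin separately. If one is a new fluorescent marker, check that you are still segmenting the same signal.

Do the PCR first, since it takes a day. Meanwhile, cross the same driver to the original hairpin, the new stock, the hairpin with two neutral transgenes such as UAS-lacZ and UAS-luciferase (once you have that combination), and a control without the hairpin. Induce them together, score ten to fifteen female guts each in the same region, and measure knockdown by antibody or qPCR on sorted progenitors, because whole gut can mask it.

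If neutral transgenes also weaken both knockdown and rounding, it's dilution. If the new stock retains strong knockdown without rounding, suspect suppression. If even the original has stopped working, check the driver stock and the incubator's actual temperature.

Should you need all three transgenes, fall back on a stronger hairpin or a target deficiency in one copy, and match UAS number across genotypes.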